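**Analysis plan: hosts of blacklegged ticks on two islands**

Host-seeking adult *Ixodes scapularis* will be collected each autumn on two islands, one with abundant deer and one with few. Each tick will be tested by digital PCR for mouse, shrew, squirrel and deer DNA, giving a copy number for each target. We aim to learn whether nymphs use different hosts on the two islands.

We will compare islands on detected meals of unresolved stage. DNA from the larval meal can cross two molts and rival the nymphal meal in detection frequency, so even a mouse-only adult has no established nymphal host. Copy number will not be used to order meals, and two hosts will both count when controls are clean and cross-reaction is excluded. Conclusions about nymphs will require sampling them on animals. The supporting evidence is modest, comes from *I. ricinus* and is inconsistent between laboratories, so users of this plan should verify it in blacklegged adults with known feeding histories.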